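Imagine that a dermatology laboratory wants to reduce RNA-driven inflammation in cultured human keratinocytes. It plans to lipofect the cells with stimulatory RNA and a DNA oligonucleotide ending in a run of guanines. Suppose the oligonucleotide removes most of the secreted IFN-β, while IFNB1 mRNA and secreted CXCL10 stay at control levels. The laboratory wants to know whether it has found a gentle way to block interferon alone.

**Question 1. What does the CXCL10 result establish?**

It establishes that CXCL10 release is normal, and says nothing certain about health or overall protein synthesis. In monocytic THP-1 cells lipofected with stimulatory RNA and the G-ended oligonucleotide imDNA, CXCL10 continues while viability drops and a global translational shutdown silences IFNB1 mRNA. What triggers this is unknown. Keratinocytes may or may not behave that way, so they need testing directly.

**Question 2. Which measurements should be added?**

A viability assay, such as MTT at 20 hours, belongs in the design from the start. The mismatch between protein and message also calls for a translation assay. Prepare untreated cells, RNA plus the test oligonucleotide, RNA plus a T-ended control, and a cycloheximide control. Six hours after transfection, expose each to 1 µg/ml puromycin for 10 minutes, then compare anti-puromycin immunoblot signal with total protein. A lane that fades toward the cycloheximide lane indicates shutdown.

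That blot cannot identify which messages escape. If such a claim is needed, add 100 µg/ml cycloheximide at 8 hours and ultracentrifuge cytosolic lysate on a 10–50% sucrose gradient, recording absorbance at 254 nm. Normalize RT-qPCR of endogenous transcripts in four fractions to a 1 ng/ml Gaussia luciferase RNA spike. Look for fewer polysomes, lighter IFNB1 and heavier CXCL10 relative to the control.

**Question 3. How should the laboratory act on the results?**

With viability and global translation intact, it should investigate retention, protein stability, assay interference or interferon-specific translation. If a repeat shows both cytokines falling along with translation, that is general toxicity, and a lower dose or another batch is worth trying. If either viability or translation is down despite steady CXCL10, it should discard CXCL10 as evidence of health and conclude that the treatment is not a gentle, interferon-only block.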